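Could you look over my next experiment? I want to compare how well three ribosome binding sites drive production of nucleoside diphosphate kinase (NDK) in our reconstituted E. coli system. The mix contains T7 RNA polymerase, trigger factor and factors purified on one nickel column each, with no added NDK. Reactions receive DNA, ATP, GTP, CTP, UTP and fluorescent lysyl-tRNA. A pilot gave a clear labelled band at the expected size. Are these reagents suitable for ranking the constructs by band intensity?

Yes, use them as they are. Host NDK carried in purified components, especially trigger factor, matters when a reaction must obtain its CTP from CDP through newly translated enzyme. The carried-over activity then hides dependence on the gene. Your reactions receive CTP directly, and your signal is label incorporated during translation, which host protein cannot supply. Keep the trigger factor and your existing stocks. Extra columns and ribosome washes could simply weaken your bands.

1. Prepare one master mix and add equal molar amounts of each template, with three independent reactions per construct.

2. Include a reaction without DNA to identify background fluorescence.

3. Incubate at 37°C and sample at several times, so that you can compare constructs while product is still accumulating.

4. Treat the samples with RNase to remove leftover labelled tRNA, then run equal volumes on SDS-PAGE.

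5. Scan below saturation, subtract background and express each band relative to one reference construct on the same gel.

Because all three encode the same protein, their intensities are directly comparable.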